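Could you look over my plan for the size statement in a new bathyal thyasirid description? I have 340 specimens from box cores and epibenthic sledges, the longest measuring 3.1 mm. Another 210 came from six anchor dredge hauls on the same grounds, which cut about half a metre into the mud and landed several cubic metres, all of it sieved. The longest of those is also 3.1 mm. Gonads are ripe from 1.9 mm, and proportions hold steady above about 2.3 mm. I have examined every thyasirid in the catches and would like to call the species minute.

Go ahead and call it minute. A shared upper size limit is doubtful when all the material comes from sledges, which skim the surface, and cores, which cover little ground and are often only partly sieved. Larger, differently shaped animals could then be missed at every station, and ripe gonads would not settle the matter because growth can continue after maturity.

Your dredge hauls supply the evidence that such collections lack. They dug deeply, brought up a large volume of mud and gave the same limit of 3.1 mm. You have also seen all the thyasirids, so no large shells are waiting unexamined under another name.

Prepare the description in the ordinary way.

1. List the material by gear, including dredge penetration and volume sieved.
2. Base the diagnosis on shells above 2.3 mm, where proportions have settled, and illustrate a few younger ones.
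3. Write: "Shell minute, to 3.1 mm, with ripe gonads from 1.9 mm."

You need no further sampling or special qualification.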